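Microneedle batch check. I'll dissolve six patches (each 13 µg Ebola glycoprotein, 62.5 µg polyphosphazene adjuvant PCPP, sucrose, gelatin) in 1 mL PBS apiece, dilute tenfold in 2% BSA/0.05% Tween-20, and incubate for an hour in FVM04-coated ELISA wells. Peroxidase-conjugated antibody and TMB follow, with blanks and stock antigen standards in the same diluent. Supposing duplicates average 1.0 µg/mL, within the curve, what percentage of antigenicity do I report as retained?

First we work out what full retention would look like. Each patch puts 13 µg into 1 mL, and the tenfold dilution makes that 1.3 µg/mL in the well. Our reading of 1.0 µg/mL corresponds to 10 µg of reactive antigen per patch.

Could PCPP be hiding some of the antigen? It is a polyanion that associates with proteins, and our standards lack it. To explain the whole shortfall, it would have to suppress the reading by about a quarter. However, we have only 6.25 µg/mL PCPP in the well against 20 mg/mL BSA, roughly a 3,000-fold excess of competing protein by mass. The association is noncovalent, physiological salt weakens it, and a high-affinity antibody has an hour to capture the glycoprotein. Substantial masking is unlikely under those conditions.

Could the other ingredients alter the signal? Sucrose and gelatin are dissolved and well diluted, and gelatin is itself a routine ELISA blocker. Unbound material is washed away before the peroxidase reaction, so we have little reason to expect an effect on colour development. Spiking stock antigen into a dissolved placebo patch would document recovery if we later need formal validation.

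We report 1.0 divided by 1.3, or about 77% antigenicity retained, relative to the nominal load and stock antigen, with the spread across the six patches. That figure describes recovered glycoprotein recognised in the FVM04 assay, so it includes any physical loss during manufacture as well as loss of the epitope.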